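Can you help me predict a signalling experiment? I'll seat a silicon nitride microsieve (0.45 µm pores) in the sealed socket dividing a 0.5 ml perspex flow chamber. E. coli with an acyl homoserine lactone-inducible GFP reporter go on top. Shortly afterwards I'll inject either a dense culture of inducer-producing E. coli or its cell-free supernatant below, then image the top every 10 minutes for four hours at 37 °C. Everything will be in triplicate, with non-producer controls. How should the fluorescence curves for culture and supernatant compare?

Both should give clear, rising fluorescence with much the same onset, roughly 30–60 minutes after injection, while the non-producer controls stay near baseline. Expect broadly similar curves, with the culture possibly pulling ahead later.

The two injections start with about the same concentration of accumulated inducer. It crosses the thin sieve quickly, so the lag mostly reflects GFP expression and maturation. Typical reporters respond to nanomolar concentrations, which a dense producer culture usually exceeds comfortably. Live cells keep making inducer, but that only adds signal if dilution and slow hydrolysis take the supernatant below saturation.

Producers reaching the upper side would undermine the claim of signalling at a distance, but they would need a cracked sieve or a failed seal. E. coli are roughly 0.8–1 µm wide, the uniform pores are 0.45 µm, and the socket is sealed, so meaningful crossing within four hours is unlikely. You can read induction above the controls as the result of signal diffusing between separated populations.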